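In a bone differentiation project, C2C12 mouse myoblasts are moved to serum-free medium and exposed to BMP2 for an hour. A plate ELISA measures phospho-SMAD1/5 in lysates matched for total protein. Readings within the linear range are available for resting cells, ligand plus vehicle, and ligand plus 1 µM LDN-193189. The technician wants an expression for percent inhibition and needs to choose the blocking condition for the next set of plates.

Each reading is the sum of assay background, resting phosphorylation and whatever the ligand adds. Call the resting reading R, the vehicle reading V and the inhibitor reading L. The ligand contributes V − R, and the drug removes V − L. Background cancels in both differences, so percent inhibition is 100 × (V − L) / (V − R).

Whether one drug can bring this to about 100 depends on which receptors generate the signal. After TGF-β stimulation, LDN-193189 leaves a portion behind, perhaps because active TGFBR1 can phosphorylate SMAD1/5 held by inhibited ACVR1. That is the circumstance that calls for supplementing it with 0.125–0.25 µM SB-431542.

The ligand on these plates is BMP2. Its type I receptors phosphorylate SMAD1/5 without help from TGFBR1, and they are the very kinases that LDN-193189 targets. The ordinary single-inhibitor design therefore applies.

The technician should calculate the percentage for each replicate, check that L has fallen to about R or lower, and continue with 1 µM LDN-193189 alone as the blocking condition.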